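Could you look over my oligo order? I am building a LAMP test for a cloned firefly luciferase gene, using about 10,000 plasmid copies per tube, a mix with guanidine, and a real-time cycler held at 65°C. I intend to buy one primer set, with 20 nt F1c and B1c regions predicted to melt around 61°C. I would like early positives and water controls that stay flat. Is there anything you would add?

Add four more FIP/BIP pairs. Your stems are the standard length, and shorter ones often amplify sooner or with less background. At 16-18 nt, expect to wait about a quarter less for a positive, though the water controls may still rise. No single length suits every set, and some sets gain nothing.

Make the new pairs by deleting two, four, six and eight bases from the 5′ ends of both FIP and BIP. That leaves F1c and B1c at 18, 16, 14 and 12 nt. Keep the 3′ ends, remaining primers and concentrations as they are. Work out nearest-neighbor Tm for the stem segment only, and look hardest at the 12-17 nt versions above 45°C.

Run all five pairs side by side for 90 minutes, each with triplicate positives and four water controls. Should background appear throughout, continue down to a stem Tm of 35-40°C, remembering that stems around 10 nt can be much slower. Keep the quickest pair that detects your input consistently and shows minimal signal in even its worst water control.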